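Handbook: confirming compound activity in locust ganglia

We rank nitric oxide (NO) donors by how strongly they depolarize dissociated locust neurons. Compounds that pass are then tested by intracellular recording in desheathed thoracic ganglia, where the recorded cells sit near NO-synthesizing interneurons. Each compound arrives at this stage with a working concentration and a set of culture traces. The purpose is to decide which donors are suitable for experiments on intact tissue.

Never reject a donor solely because an untreated ganglion fails to respond. The ganglion's own NO may have driven the response to its ceiling, so that even a good compound adds nothing. Steps 3 and 4 test for this occlusion and matter most.

1. **Locate likely sources near the recorded cell.** Include cells with no synapse onto it, because NO spreads by diffusion. Steady release makes a reduced response more likely.

2. **Keep the culture concentration and timing.** Read the voltage between spikes before dosing, then at 30 seconds and 3 minutes. Matching these keeps the preparations comparable.

3. **Suppress NO synthase in a separate group.** Start from the snail conditions of 1 mM L-NAME plus 100 µM 7-nitroindazole for one to two hours, and adjust the time until recovery plateaus. Downstream targets must remain functional. Run vehicle ganglia on the same schedule, since solvent and waiting can alter responses.

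4. **Give both groups the donor.** It releases NO independently of the enzyme. Subtract each cell's initial voltage from its later voltage and compare the groups directly. Recovery toward the culture response indicates a working compound whose effect was masked.

5. **Check resting voltage and try an NO scavenger separately.** Both inhibition and scavenging should hyperpolarize a cell that ambient NO was depolarizing.

6. **Troubleshoot any failure to recover.** Residual synthesis, poor drug access, opposing synaptic drive and changes during culture can each leave a mismatch.

7. **Do not substitute cadmium or low-calcium saline.** These block synapses but can also cut NO production and shut down calcium-activated potassium channels that NO acts on, making the outcome ambiguous.

The procedure rests on sparse snail evidence in which saturation was inferred. Weak, intermittent or rapidly washed-out release may cause no masking, so run the comparison for each new preparation.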